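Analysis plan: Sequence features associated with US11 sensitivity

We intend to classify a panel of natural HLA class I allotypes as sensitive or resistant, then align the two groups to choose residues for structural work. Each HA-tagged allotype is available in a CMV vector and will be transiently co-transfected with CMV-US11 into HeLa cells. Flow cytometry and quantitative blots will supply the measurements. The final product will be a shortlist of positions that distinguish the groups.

The conventional analysis would classify each allotype at one standard plasmid dose, but this can put sensitive proteins in the resistant group. CMV-driven class I can remain largely stable in HeLa even when US11 binds it, so our alignment could end up tracking expression differences. It is unresolved whether US11 or the cell's machinery becomes limiting. The evidence is qualitative and supplies no safe dose, so we will establish one first.

1. We will transfect every allotype at the standard dose, one-fifth and one-twentieth, with and without a fixed quantity of US11. Promoterless filler will keep total DNA equal. HLA-A2 will serve as the sensitive control, and HA-CD99 as the unrelated reference.

2. For each protein and dose, we will calculate R as the signal with US11 divided by the signal without it. Specific loss will be 1 − R(allotype)/R(CD99).

3. Loss that increases on dilution will be taken as masking by high expression. Classification will rest on the lowest reliably measurable level, with cytometry verifying that expression per cell has decreased.

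4. Where masking occurs, we will use less plasmid or move the allotype to the SFFV U3 promoter, leaving US11 under CMV and measuring at 20 hours. That arrangement gives clear HLA-A degradation in HeLa.

5. We will confirm turnover by labeling for 30 minutes and chasing for 0 and 45 minutes, because surface staining can persist while new protein is destroyed.

6. A resistant call will require weak loss at reduced expression, degradation of HLA-A2, and no US11-dependent turnover in the chase. Unresolved allotypes will be left unclassified.

7. Because a large excess of effector may hide selectivity, we will also compare allotypes at levels matching those in infected cells, and flag any whose ranking changes.

Only allotypes with confirmed calls will enter the alignment, and no residue will be shortlisted on the strength of a full-dose negative alone.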